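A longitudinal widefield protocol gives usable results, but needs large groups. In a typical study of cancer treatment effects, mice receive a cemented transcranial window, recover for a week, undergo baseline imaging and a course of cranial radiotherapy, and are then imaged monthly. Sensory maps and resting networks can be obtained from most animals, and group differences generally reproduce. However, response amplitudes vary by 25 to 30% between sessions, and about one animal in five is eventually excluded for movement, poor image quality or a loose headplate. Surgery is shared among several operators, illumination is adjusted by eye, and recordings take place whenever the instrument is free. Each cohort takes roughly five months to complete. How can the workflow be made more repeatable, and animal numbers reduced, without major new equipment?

Start by standardizing the imaging sessions, because illumination set by eye and irregular recording times are probably the cheapest sources of variation to remove. I would make these changes in order:

- Fix the light. Warm up the source for 15 to 20 minutes, set power at the sample with a meter, and lock exposure and gain, with peaks near 70% of saturation. Record dark frames and a stable reference target daily.

- Control the animal's state. Book the same two-hour slot and interleave groups. For awake imaging, habituate for five to seven days and compare quiet periods. Under anesthesia, fix dose, temperature and time since induction.

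- Standardize surgery. Review exclusions by cause and operator, then use one or two surgeons, balanced across groups. Clean, dry bone and a positioning jig help prevent loose headplates.

- Screen before randomizing. Allow two weeks of recovery and apply written criteria for clarity, movement and attachment, so that failures cost weeks instead of months.

- Measure each mouse better. Collect two or three baselines, calibrate the stimulus, and aim for 30 to 50 trials and at least 10 minutes of clean resting data.

- Track vessel sharpness by group, starting with existing images. Radiotherapy can degrade cemented Plexiglas windows, mimicking a treatment effect that neither baselines nor shams control for. Glass may behave differently. If your irradiated windows deteriorate more, implant after radiation or sham treatment and compare age-matched groups, though losing the baseline may cost animals.

- Keep partial records. A mixed model adjusted for baseline can use sessions collected before an animal drops out. Choose one primary outcome in advance.

Before committing another five months, image about six mice three times over two weeks under the new rules. Disagreement between odd and even trials means you need more trials, drift in the reference target points to the instrument, and remaining daily variation suggests physiology or positioning.

Use those variances to recalculate group size. Cutting the outcome's overall standard deviation by a fifth reduces the required number by about 36%, and halving exclusions to 10% saves another 11%. If amplitudes remain noisy, average two sessions at the primary endpoint, which costs much less than adding mice.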